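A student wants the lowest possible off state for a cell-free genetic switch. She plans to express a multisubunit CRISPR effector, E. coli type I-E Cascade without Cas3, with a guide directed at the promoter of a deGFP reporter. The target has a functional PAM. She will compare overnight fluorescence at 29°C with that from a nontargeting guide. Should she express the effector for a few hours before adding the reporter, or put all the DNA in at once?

The usual approach is to express Cascade first, and its drawback is that it can also produce some repression at a poor-PAM target. Whether it suits her follows from how the signal builds up.

1. Because deGFP is stable, the endpoint reflects all the protein made during the run. Protein made before repression begins still counts.

2. Cascade represses by binding DNA and blocking transcription. In a simple model, a free reporter yields signal at rate k, and a fraction b of reporters is blocked. The production rate is then k × (1 − b), and the blank-subtracted endpoint is that rate summed over time.

3. With simultaneous addition, b starts at zero because Cascade must first be made and assembled. Some deGFP escapes during that interval.

4. With pre-expression, assembled Cascade is waiting when the reporter arrives, so b can rise sooner. At a functional PAM, this can turn a leak of roughly a quarter of the control signal into an undetectable one.

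5. This reasoning cannot be extended to every multisubunit effector. With Ligilactobacillus salivarius type III-A Csm and no Csm6, pre-expression can erase repression. That effect is unexplained and rests on narrow evidence, but it is a reason to start similar Csm systems with all plasmids together. Her effector is DNA-binding Cascade, which is known to benefit from the head start.

6. To measure the off state, she should give targeting, nontargeting and poor-PAM reactions the same preincubation, add the reporter, and read overnight. Relative expression is (sample − mix-only blank) / (nontargeting − mix-only blank).

7. That ratio needs a healthy denominator, so she should inspect raw fluorescence. If the nontargeting signal collapses, a shorter wait or fresh mix is the first thing to try.

She should pre-express Cascade and include the poor-PAM control.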